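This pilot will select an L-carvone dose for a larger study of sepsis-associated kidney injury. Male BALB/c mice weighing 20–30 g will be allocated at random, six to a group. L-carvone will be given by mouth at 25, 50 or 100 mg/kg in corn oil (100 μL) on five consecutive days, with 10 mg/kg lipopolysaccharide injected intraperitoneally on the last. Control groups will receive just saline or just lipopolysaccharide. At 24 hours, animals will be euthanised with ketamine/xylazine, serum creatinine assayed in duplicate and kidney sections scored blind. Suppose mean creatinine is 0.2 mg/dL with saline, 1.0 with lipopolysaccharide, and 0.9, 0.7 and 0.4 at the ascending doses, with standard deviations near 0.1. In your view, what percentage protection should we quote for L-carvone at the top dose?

Lipopolysaccharide raises creatinine by 0.8 mg/dL above saline, and the top dose removes 0.6 of that rise. If the larger study failed to confirm this despite satisfactory pilot controls, the step to revisit would be the five days of corn oil gavage, which neither control group receives. Oil could conceivably alter the inflammatory response and contribute protection credited to L-carvone.

The dose series limits that explanation. Every treated group receives the same 100 μL of oil and the same handling, yet creatinine falls from 0.9 to 0.4 as L-carvone increases. That difference is about five standard deviations and cannot come from a constant vehicle. The lowest dose also lies only 0.1 below lipopolysaccharide alone. For oil to provide much of the protection, low-dose L-carvone would have to worsen injury while higher doses relieved it, which is unlikely. Even attributing the whole low-dose improvement to oil gives 0.5 divided by 0.7, or 71% protection. If oil instead worsened injury, the estimate would be somewhat conservative.

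The figure to quote is about 75% protection against the lipopolysaccharide-induced creatinine rise at 100 mg/kg, calculated as (1.0 − 0.4)/(1.0 − 0.2), with a rough 95% interval of 60–90%. The raw creatinine concentration is 60% lower, which is a different measure. Provided the histology agrees and the dose is tolerated, 100 mg/kg is the one to carry forward, with an oil-plus-lipopolysaccharide group in the larger study.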